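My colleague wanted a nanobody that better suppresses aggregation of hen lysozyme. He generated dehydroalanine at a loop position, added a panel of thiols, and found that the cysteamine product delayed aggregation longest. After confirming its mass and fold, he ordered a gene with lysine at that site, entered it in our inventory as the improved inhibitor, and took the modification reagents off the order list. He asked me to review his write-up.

Thiol addition to dehydroalanine yields both D and L residues, whereas an expressed gene supplies only L. His improvement could reside in the D epimer or a subtly altered loop, although neither explanation is established. The lysine protein might even fall below the parent.

He should relabel it as untested and keep the reagents. He should then titrate parent, adduct, lysine variant and identically treated lysine variant together, the last to detect effects of processing. Unless the encoded protein reproduces the adduct's potency and mechanism, the claim belongs to the chemical product alone.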